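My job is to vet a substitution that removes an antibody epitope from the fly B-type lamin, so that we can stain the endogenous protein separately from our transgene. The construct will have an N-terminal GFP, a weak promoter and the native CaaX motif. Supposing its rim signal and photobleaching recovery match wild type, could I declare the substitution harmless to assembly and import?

I'd be altering one restraint on a protein that has two. Either might suffice to keep it in place, in which case losing one would look like losing nothing. Vinculin comes to mind: two internal contacts keep that adhesion protein shut, and weakening just one still leaves it unable to form droplets with its partner talin.

Here the restraints are the lamin network and the farnesyl anchor on the CaaX motif. My substitution could weaken assembly while the membrane held on, and we'd adopt a faulty protein as our normal reference.

So I could only report no detected difference in the farnesylated form. The anchor can hide a defect from bleaching as well as from rim images. Before approving it, I'll change the motif's cysteine to serine in both wild type and variant, and run all four at similar expression. I'll score about 200 cells each at 24 and 48 hours and compare recovery compartment by compartment. The variant must match its own wild-type partner in both backgrounds.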